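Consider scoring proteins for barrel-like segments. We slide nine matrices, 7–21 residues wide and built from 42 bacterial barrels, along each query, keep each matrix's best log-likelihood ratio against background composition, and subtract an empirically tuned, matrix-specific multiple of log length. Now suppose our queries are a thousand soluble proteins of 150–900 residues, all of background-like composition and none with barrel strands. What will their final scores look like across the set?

I follow one query through the calculation. Each matrix turns it into roughly as many window scores as it has residues. With background-like composition and no barrel strands, these are essentially chance scores, negative on average. Keeping the maximum discards all that ordinary evidence and retains the luckiest window, which will often score above zero.

This is where length enters, since a 900-residue protein has about six times as many chances as a 150-residue one. The upper tail of a log-likelihood ratio falls approximately exponentially, so the expected maximum grows approximately with log length. In natural-log units, the gain across this range is roughly ln 6, or 1.8, with the exact slope depending on the matrix.

The subtraction then removes a term of just that form, with a slope tuned for each matrix. Could enough survive to matter? Overlapping windows are correlated, but that mainly changes the effective number of trials and hence the offset. Short matrices have bounded scores, and wide ones lose up to twenty starting positions, both of which introduce slight curvature. Even a slope wrong by 20% would leave only about 0.4 units across the whole range, against chance scatter of roughly one unit. Length would dominate only if the tuning were badly off, and nothing here suggests that.

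What remains is the luck of the best window. Real soluble proteins contain some alternating hydrophobic stretches, which may add a few high values without restoring a strong length trend.

I therefore expect each matrix to give a single, somewhat right-skewed distribution of scores, approximately flat when plotted against length. Short and long proteins should overlap extensively, with a few chance high scorers among the thousand. The centres need not be zero or equal across matrices, but the correction should do its job.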